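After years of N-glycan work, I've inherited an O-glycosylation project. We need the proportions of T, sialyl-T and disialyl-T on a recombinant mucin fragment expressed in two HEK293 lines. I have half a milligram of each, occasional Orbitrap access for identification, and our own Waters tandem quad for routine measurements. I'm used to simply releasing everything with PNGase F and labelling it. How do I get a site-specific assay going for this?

Keep the glycans on the peptide, identify the glycopeptides on the Orbitrap, then quantify them by MRM on the quad. There is no general O-glycan equivalent of PNGase F, and release would lose the site information anyway.

The hard part is getting peptides with one occupied site. Check the sequence for useful trypsin or Glu-C cuts, but for a dense mucin domain I'd try the O-glycoprotease IMPa, with and without trypsin. It cuts just before glycosylated serine or threonine and tolerates sialic acid, although adjacent sites can hinder it. SmE or StcE are good alternatives if coverage is poor. Avoid OpeRATOR for quantification, since it works best after desialylation.

Pilot with 10 to 20 µg per digest, reduced and alkylated if there are cysteines, overnight at 37 °C near pH 8. Run both lines on C18 with 0.1% formic acid, using HCD for composition and EThcD to locate the sites. Include Tn and core 2 in the search, since HEK293 makes those too. Identical repeats will only give you an average, and inseparable sites should be reported together.

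On the quad, pick each glycoform's best charge state and two or three transitions. Use m/z 204 or 366, add 274 or 292 for sialylated forms, and include a peptide-containing fragment for specificity. Monitor the unglycosylated peptide where the digest allows. Optimise collision energies individually and keep the source gentle. Apparent T signal exactly under a sialylated peak suggests in-source loss. If you see it, try lowering desolvation temperature, desolvation gas flow and capillary voltage as well as the cone, since heat and gas may matter more, depending on your source and peptides.

Run three digests per line and express each form as a percentage of its site's total. Responses differ, so these values suit comparing lines, while true molar proportions need calibration, ideally with synthetic glycopeptides. A sialidase-treated aliquot is a cheap check, as both sialylated forms should collapse into T.

If the sites prove too crowded, reductive beta-elimination of about 50 µg, followed by porous graphitised carbon LC-MS, will still give you the overall proportions.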